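Dear student,

A reporter screen for secretion inhibitors is meant to find drugs that stop bacteria from exporting proteins. It relies on feedback that turns a gene down when export fails. That feedback probably engages only when most export is gone, so moderately effective compounds go unnoticed.

Immunologists have a related difficulty. A protein crowded with chemical tags favours tag-binding B cells so completely that a mutation can hardly favour them further. With fewer tags, rival cells get a foothold and the mutation's influence shows. Each assay is stuck at the top of its scale while the biology varies underneath, which brings me to your project.

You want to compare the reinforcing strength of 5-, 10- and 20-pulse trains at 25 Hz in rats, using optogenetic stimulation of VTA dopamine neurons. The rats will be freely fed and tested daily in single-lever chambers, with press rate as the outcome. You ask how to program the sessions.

Press rate has a top to its scale as well. A constantly available reward could act like the crowded protein, and rapid pressing like the undimmed reporter, leaving you to conclude that extra pulses add nothing. For your rats, that is only a suspicion. You also have no direct assay to fall back on, as the screener does, so you will need to test schedules.

In mice, immediate re-arming can leave 4, 8 and 16 pulses at much the same rate, probably their speed limit, while a 1 s lockout after the train ends pulls them apart. The timing may not transfer, as labs get different results. Three seconds suppresses pressing in one mouse setup, whereas gradually trained rats can work on 20 s intervals.

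Train to stable rates, remove any cue, and compare no lockout with 1 s, extending it gradually if all trains stay near baseline. Pilot random ratios of 5–10 too. These can separate 50 from 20 Hz in rats earning 1 s trains, but duration is a different question, and too high a ratio can collapse responding. Keep the schedule on which your longest train sustains pressing and your shortest clearly supports less.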